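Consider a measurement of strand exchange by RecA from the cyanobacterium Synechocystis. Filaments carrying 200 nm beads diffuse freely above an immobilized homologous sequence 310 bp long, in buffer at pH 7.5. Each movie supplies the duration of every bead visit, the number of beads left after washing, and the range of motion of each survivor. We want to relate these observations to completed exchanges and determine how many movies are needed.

Build the target from a 5′-anchored 310-nucleotide strand and a centered 238-nucleotide outgoing strand, leaving two 36-nucleotide tails complementary to the invader. The reason follows from how products accumulate.

A field supplies N visits longer than 200 ms. A fraction e become wash-resistant, and a fraction f of those move like a full-duplex standard. Each field therefore yields N × e × f products, and P products require P / (N × e × f) fields.

Target structure acts strongly on e. For E. coli RecA on an ordinary blunt duplex, e approaches zero at pH 7.5, so the required recording becomes impractical. At pH 6.5, it is around 0.05. Tails, probably by easing invasion, bring it near 0.15 at either pH. With f = 0.65, one product then costs about ten visits.

Capture without exchange also contributes to e. Gel-purify the hybrid to remove bare anchors, measure protein-free background, and verify displacement through release of beads on the outgoing strand.

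These values are not established for the cyanobacterial enzyme, so measure e and f in a pilot. The result may include exchange initiated by annealing at a tail.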